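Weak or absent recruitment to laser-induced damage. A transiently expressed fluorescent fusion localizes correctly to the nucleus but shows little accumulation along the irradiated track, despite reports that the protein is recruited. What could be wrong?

Most likely, either the laser isn't producing enough of the right damage or excess fusion protein is hiding the recruitment. The quickest way to tell is to irradiate a positive control at identical settings, such as tagged XRCC1 for single-strand breaks or MDC1 for double-strand breaks, or to fix and stain for gamma-H2AX. No control stripe points to the first cause below, while a good stripe points to the others.

1. The damage is insufficient or of the wrong type. Check focus and titrate the power. With a 405 nm laser, presensitize with 10 µM BrdU for 24 hours or about 1 µg/mL Hoechst 33342 for 10 to 30 minutes. Match the published wavelength and sensitizer where possible, as they determine the lesions.

2. Expression is too high. Binding sites are limited, so free protein swamps the stripe. Choose the dimmest cells you can image, use less plasmid, and keep the detector below saturation. Knocking down the endogenous protein, with a resistant construct, removes competition too.

3. You're missing the time window. PAR-dependent proteins can arrive in seconds and leave within minutes, whereas resection and recombination factors can take tens of minutes or longer. Image every few seconds for two minutes, then intermittently for an hour at 37°C. Bleaching along the track can also mask early accumulation.

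4. The tag interferes. Nuclear localization doesn't prove function, so move the tag to the other end, add a flexible linker, and confirm the sequence, isoform and full-length expression.

5. The cells lack something required. Recruitment may need S/G2 phase or an upstream factor missing from your line. Try the published line, particularly if only a minority of cells respond.

If it's still faint, pre-extract with 0.2 to 0.5% Triton in CSK buffer for a few minutes on ice before fixing, then stain for the endogenous protein alongside gamma-H2AX in untransfected cells. An endogenous stripe would put the blame on the construct or its expression level.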